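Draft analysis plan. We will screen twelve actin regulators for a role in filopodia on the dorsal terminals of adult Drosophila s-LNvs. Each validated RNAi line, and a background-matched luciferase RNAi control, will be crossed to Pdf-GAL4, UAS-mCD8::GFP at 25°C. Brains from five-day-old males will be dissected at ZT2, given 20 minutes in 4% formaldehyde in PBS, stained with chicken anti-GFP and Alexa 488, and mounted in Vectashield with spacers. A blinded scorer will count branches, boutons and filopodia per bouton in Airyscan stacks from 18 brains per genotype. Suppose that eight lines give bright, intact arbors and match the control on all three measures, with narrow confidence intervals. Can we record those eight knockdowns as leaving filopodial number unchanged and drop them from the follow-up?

The comparison between genotypes is well protected. The luciferase control shares the driver, background, number of UAS transgenes and engagement of the RNAi machinery, while age, sex and dissection time are matched. ZT2 is also a sensible time, since the terminals are then near their most elaborate. Weak knockdown limits any RNAi negative, but these lines are validated, and blind scoring with narrow intervals answers concerns about bias and sample size. Spacers prevent crushing, and Airyscan should detect a thin, well-labelled protrusion even if it cannot resolve its width.

That leaves the step from the scored brains to the living ones. Every specimen, including the control, has been through 20 minutes of formaldehyde in PBS followed by staining and washes. Formaldehyde crosslinks relatively slowly, and fine actin protrusions can retract or fragment under conditions that preserve thicker structures. Bright, intact arbors therefore vouch for branches and boutons, but not for filopodia. Shared treatment does not cancel this problem. If fixation removed most filopodia, or spared only a stable subset, control and knockdown could converge on the same residual count, and the intervals would be narrow around the wrong quantity.

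Nothing stated shows that this loss occurs, but nothing shows that the fixed control retains its filopodia either. Clear filopodial changes in the other four lines would be some reassurance, although they would not establish that the labile population survives. The check is cheap because mCD8::GFP is visible without staining, whereas a regulator wrongly dropped is unlikely to be revisited.

The eight should be recorded as showing no detectable difference in fixed tissue, and should not yet be dropped. Before the screen, image a few control brains live at ZT2, then process them as planned and recount the same terminals. If the counts agree, the negatives can be dropped with good confidence; if they fall substantially, filopodia should be scored live. Confidence is high that this check is warranted, while its outcome remains open.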